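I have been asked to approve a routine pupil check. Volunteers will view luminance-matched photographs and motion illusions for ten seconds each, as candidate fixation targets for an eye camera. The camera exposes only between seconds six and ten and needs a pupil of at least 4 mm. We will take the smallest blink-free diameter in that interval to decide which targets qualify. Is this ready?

Several seconds go unscored after onset, and a brief effect could finish unseen. That is probably why a division label given after prolonged injury misses regenerating sensory cells in zebrafish. Illusions can likewise constrict the pupil within the first second, and a late window would misdescribe that response.

But the omission matters only if the answer depends on those early moments. Our pupils may well dip, and the camera will not be exposing when they do. Any narrowing that lasts until second six will be in our measurement. I will approve the plan unchanged, scoring seconds six to ten against the 4 mm limit.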